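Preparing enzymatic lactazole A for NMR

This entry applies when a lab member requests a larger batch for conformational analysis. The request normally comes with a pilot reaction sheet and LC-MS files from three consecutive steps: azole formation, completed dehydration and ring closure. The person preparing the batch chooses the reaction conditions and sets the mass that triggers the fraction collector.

1. Check when the macrocyclase was added before copying the pilot. Withholding it lets all five free serines dehydrate despite the installed azoles, so scaling up would supply mostly Dha4-lactazole (−18 Da), the wrong molecule for NMR. Adding it alongside the dehydratase after azole formation favors +18 Da instead.
2. Compare the pilot's linear intermediates. Losing 90 Da instead of 72 Da reveals the extra dehydration. The macrocycle will weigh the dehydrated precursor minus leader amide minus 18.011 Da.
3. Repeat the pilot with all enzymes present initially, since this favors native product. Use 1–2 µM each, 10 µM compatible glutamyl tRNA, synthetase, glutamate and Mg-ATP overnight at 25 °C.
4. Extract the 2+ ions at 692.20 (light), 701.20 (native) and 710.21 (heavy) within 0.1 m/z. A lone native trace can make a minor component look like success. Recheck after scaling, because the expected proportions are only semiquantitative.
5. Collect on 701.20, and match retention and MS/MS to authentic material before booking the spectrometer, because mass alone cannot place the dehydrations.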